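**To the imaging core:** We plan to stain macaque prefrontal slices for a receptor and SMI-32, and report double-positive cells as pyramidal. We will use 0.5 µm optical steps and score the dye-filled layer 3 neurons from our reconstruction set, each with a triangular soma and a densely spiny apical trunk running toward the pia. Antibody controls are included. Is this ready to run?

**Reply:** Naming cells from one label is risky when another population can display it. In fly larval brains, fluorescence meant to identify mutant lineages also appears in nonmutant ones, probably through epigenetic silencing of a repressor. With SMI-32, the intruders are large multipolar neurons, probably interneurons, whose receptors can be mistaken for pyramidal expression.

That mistake requires the stain to be your evidence of cell type. Your cells are already identified by their fills: that soma and spiny apical trunk are the defining anatomy of a pyramidal neuron. Receptor within the filled outline therefore belongs to a pyramidal cell. Go ahead with the staining, and report the double-positive cells as pyramidal, as planned.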